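To learn whether a neuron's firing needs a particular current, you block that current. But in thick, cool spinal slices, the blocker ZD7288 can take over an hour, probably partly through slow penetration. Borrow a twenty-minute exposure from thin slices, and dependent cells seem independent.

Microbiologists look for resistant subpopulations as colonies in the clear zone around an antibiotic disk. With meropenem and certain bacteria that degrade it, a zone that is bare at 20 hours can hold colonies at 40.

In both cases, the observer leaves before the latecomers arrive.

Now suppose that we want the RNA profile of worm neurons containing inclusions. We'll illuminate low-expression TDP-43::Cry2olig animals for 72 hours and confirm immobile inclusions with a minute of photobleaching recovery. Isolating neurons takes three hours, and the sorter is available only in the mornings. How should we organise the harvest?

It's tempting to take that motionless minute as permission to store the worms overnight in darkness. Yet it is our short drug exposure, our early plate reading: it cannot exclude slow change. We might sequence recovering neurons and call them inclusion-bearing.

These inclusions can show no recovery after six dark hours and nevertheless dissolve near twelve, leaving mostly nuclear signal. Not every lab agrees, so count them in separate cohorts from lights-off through 24 hours. Watch longer, as in our examples, but harvest early. End illumination that morning, lyse within six hours, and image siblings at harvest to verify the inclusions.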